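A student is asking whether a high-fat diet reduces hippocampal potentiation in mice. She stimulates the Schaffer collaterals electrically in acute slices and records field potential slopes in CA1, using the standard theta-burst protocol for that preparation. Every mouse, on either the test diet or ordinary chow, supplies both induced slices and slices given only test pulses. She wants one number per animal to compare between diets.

Let a slice's baseline slope be B, which depends on electrode placement and the fibers recruited. Time multiplies it by a drift factor D, and induction adds a fraction P of baseline. The final slope is then approximately B × (D + P).

Dividing by baseline leaves D + P. Slices given only test pulses supply D, so percent potentiation is 100 × (induced ratio − control ratio).

Nothing in this algebra guarantees that a protocol makes P positive. That becomes a concern when slice recipes are taken into awake optogenetic experiments, where only some work. In the awake mouse orbitofrontal pathway to dorsomedial striatum, P tends to be near zero after theta-burst or 5 Hz, and strongly negative after minutes at 60 Hz. That picture is provisional and laboratories differ, so awake preparations need their own check against controls.

These recordings, however, come from CA1 slices, where this protocol is well established. No transfer is being assumed. She should use it as planned, average P within each mouse, and report the difference between diets with a confidence interval.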